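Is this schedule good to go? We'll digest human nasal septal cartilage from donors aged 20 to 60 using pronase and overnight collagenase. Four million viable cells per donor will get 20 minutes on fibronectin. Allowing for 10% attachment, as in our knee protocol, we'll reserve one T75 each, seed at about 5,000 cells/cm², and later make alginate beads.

**Best answer:** The age spread may draw comments, but your tissue is septal, where age has no clear effect on attachment.

Look instead at the percentage you imported. A separation based on a widely shared trait has no fixed recovery, since that depends on what goes in. Plenty of cells besides progenitors bind fibronectin, and a knee figure could leave you with five times more nasal cells than you have room for.

Septal digests can attach at around 55%, so plan for 35–70%. Your upper end is 2.8 million cells, needing 560 cm², or eight T75s per donor. This may not hold in every lab, so count your first yields and adjust.

Also ask whether selection earns its place. Cultured attached, unattached and unsorted cells can look alike in growth and stem cell markers, and attached cells haven't beaten unsorted ones for matrix. Carry all three to the same passage and compare bead glycosaminoglycan, plus the disputed outcomes: collagen expression and three-lineage differentiation. Unless selection wins, use the unsorted digest.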